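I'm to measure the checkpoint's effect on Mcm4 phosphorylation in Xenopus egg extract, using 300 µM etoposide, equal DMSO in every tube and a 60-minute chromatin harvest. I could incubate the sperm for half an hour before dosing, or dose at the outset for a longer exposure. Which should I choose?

Solvent effects are the obvious worry, but matched DMSO covers those. What bothers me is that the longer exposure spans an extra process, and anything the drug does there will be charged to my pathway. Mirin poses that problem: used to stop degradation of reversed replication forks, it possibly encourages their formation too, inflating estimates of degradation.

My extra process is building nuclei. Etoposide can lock topoisomerase II onto decondensing sperm, giving undersized nuclei with less Cdc7, checkpoint or no checkpoint. That kinase is normally in excess, so a caffeine-reversible Mcm4 drop would probably reflect its shortage plus checkpoint-driven dephosphorylation. I'd overrate the checkpoint.

So I'll wait about 30 minutes, see formed nuclei under the microscope, then dose and verify checkpoint activation. Since labs disagree about this effect, I'll compare both timings once, with and without 5 mM caffeine. Small nuclei and low Cdc7 despite caffeine, confined to the early tubes, would confirm it in our extract.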